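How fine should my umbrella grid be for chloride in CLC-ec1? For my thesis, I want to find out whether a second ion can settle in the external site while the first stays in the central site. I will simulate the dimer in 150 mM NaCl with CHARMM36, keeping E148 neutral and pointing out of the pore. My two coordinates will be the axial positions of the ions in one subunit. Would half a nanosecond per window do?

Use a 0.5 Å grid, a 20 kcal/mol/Å² spring on the ions and 500 ps per window, throwing away the opening 50 ps. However, your answer will hinge on something that grid doesn't control: the side chain of F357.

It is easy to overlook because F357 contacts chloride through its backbone. Yet in your setup, fixing its χ1 near −160° produces a central-plus-external minimum, while fixing it near −70° does not. Short windows with χ1 free also lack the minimum. The influence probably passes through the coordinating backbone. Whether the free runs miss a real state or the restraint favors an otherwise costly one remains open.

**Run the grid for each rotamer.** Restrain χ1 near −160° for one map and near −70° for another. That adds two maps to your budget. Unbias them separately and state the rotamer in each caption, since each result applies only to that rotamer.

**Scan the torsion.** The ions also change which rotamer is preferred, so get a χ1 free-energy profile with the sites empty, with each filled alone, and with both filled. Place windows every 10° with a 20 kcal/mol/rad² spring, and do each scan from both starting rotamers. This tells you whether your calculations agree internally, although its merits relative to other tests are unmeasured.

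**Weight before you conclude.** Don't pick the map you like or average the two equally. The first thing I'd try is adding χ1 as a third biased coordinate. Run from both rotamers until the surfaces match. At each pair of ion positions, sum exp(−W/kT) over the χ1 bins, take the natural logarithm and multiply by −kT.

Should the result disagree with experiment, look into the force field and protonation assignments. Put that weighted surface in your thesis as the answer, with the two restrained maps beside it.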